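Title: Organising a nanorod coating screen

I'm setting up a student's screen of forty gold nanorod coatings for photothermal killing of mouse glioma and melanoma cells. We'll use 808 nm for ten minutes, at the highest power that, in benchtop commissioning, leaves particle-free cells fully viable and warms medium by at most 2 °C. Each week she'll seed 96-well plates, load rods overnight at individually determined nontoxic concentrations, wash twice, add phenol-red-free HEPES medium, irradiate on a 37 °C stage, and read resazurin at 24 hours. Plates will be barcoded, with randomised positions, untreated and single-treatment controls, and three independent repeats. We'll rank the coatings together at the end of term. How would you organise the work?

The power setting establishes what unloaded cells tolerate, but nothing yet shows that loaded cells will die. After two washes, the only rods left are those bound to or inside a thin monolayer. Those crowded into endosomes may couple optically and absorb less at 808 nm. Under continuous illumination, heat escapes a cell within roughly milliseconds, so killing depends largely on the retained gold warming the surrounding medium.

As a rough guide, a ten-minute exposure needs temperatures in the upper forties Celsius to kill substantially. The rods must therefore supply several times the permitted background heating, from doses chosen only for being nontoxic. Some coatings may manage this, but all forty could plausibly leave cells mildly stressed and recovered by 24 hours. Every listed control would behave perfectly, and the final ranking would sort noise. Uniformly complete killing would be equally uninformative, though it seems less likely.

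Before pursuing stronger killing, though, I should ask whether unloaded cells will still tolerate this power on the stage. They start roughly fifteen degrees warmer than on the bench, only a few degrees short of injury. A 2 °C rise in the medium does not exclude a hotter cell layer under the beam, harmless from a cool start but damaging from 37 °C. Every coating might then appear to work through laser damage alone. The warm start also reduces the heat the rods must supply, so lower power need not sacrifice killing.

I would first set the power at 37 °C using particle-free cells of both lines, working up from a tenth of the bench value and staying below any viability loss at 24 hours. Then trial a few contrasting coatings at that setting to confirm a useful spread before screening all forty.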